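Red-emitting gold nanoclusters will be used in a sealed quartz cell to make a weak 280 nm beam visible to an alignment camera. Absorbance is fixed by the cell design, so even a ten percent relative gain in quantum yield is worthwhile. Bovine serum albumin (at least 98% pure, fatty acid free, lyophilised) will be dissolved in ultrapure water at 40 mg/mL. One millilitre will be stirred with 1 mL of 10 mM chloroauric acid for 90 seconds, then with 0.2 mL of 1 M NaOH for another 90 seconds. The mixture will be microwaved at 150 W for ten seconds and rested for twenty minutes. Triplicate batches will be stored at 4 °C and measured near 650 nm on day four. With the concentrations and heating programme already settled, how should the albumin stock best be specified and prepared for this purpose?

Albumin serves here as reductant, ligand and the shell that protects each cluster from quenching. At 280 nm it also absorbs much of the light and can pass energy to the gold, so its conformation matters to the yield. Purity of 98% leaves little competing protein, ultrapure water limits quenching metal ions, and the large excess of NaOH overwhelms small differences in stock pH. Measuring every batch on day four removes ageing as a variable.

The fatty-acid-free specification is less clearly an advantage. Albumin naturally carries fatty acids in its hydrophobic pockets, and they stabilise it against unfolding. Removing them changes the template just before it meets strong alkali and microwave heating. A looser shell would tend to expose the clusters to water and oxygen, allow more ligand motion, and move tryptophans away from the gold, all of which could reduce red emission. Triplicates from one bottle could agree closely while all sharing that loss.

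Would bound fatty acid still matter at such high pH? Some of its stabilising effect will certainly be lost, but the heating lasts only ten seconds, and the clusters begin forming within minutes, so the starting structure may well influence them. A modest effect is enough when ten percent counts. Cruder albumin would supply fatty acids, but in unknown amounts and with other proteins that absorb at 280 nm. Adding palmitate to the pure material gives a defined composition with virtually no added absorbance. The stock is about 0.6 mM albumin, so 2.4 mM palmitate is within its binding capacity.

The best choice is therefore to buy the same defatted grade and reload it with about four moles of sodium palmitate per mole, mixing at 37 °C until clear and keeping the protein at 40 mg/mL. A gain is plausible on these grounds, but neither its size nor its direction is assured. The first triplicates should run beside unsupplemented ones, compared on day four at matched 280 nm absorbance, with palmitate retained only if it proves brighter.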